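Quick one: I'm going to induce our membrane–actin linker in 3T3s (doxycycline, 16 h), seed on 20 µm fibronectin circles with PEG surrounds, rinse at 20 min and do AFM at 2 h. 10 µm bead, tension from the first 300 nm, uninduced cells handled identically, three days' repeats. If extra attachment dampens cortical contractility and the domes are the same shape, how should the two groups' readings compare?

I'll start with sizes. A 20 µm circle offers about 310 µm², and a 3T3 of roughly 2 pL makes a dome around 10 µm high. A 300 nm indentation is about 3% of that, so I'm mostly probing the surface. A cortical tension of roughly 0.3–1 nN/µm should give forces of order a nanonewton, well above noise of tens of piconewtons. Membrane tension is roughly tenfold smaller, so it is unlikely to mask a cortical change.

Could adhesion itself create a difference? It would have to act unequally on the groups. These cells normally spread over roughly 1,000 µm² or more, so both should fill the circle within about an hour. With the same adhesive area and dome shape, I see little room for that artefact.

I also wonder whether the linker runs down if doxycycline is absent after seeding. Such proteins typically last many hours, so most should remain at two hours, while the cortex turns over in about a minute and has long since recovered from replating.

I'd therefore expect the induced cells to read lower in cortical tension, with a shallower force–indentation slope over the first 300 nm. With matching geometry, the fractional drop in slope should roughly equal the fractional drop in tension.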